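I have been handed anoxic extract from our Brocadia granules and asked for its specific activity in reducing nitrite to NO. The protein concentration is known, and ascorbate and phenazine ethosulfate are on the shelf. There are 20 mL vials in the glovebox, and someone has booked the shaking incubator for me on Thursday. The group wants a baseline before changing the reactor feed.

These rates come from following nitrite loss as the phenazine carries electrons from ascorbate to the enzyme. The NO formed probably inhibits the reaction, so a large headspace helps. That makes shaking tempting, yet it has been seen to lower activity in Kuenenia extract, and I could end up with a falsely low baseline. NO should leave a shallow layer within minutes anyway.

I'll combine 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 20–40 µg/mL protein, then start with 0.5 mM nitrite. Each sealed, anoxic 20 mL vial gets 0.3 mL and stands still in the dark at 30 °C. I'll sample over two to four hours, since half an hour may barely dent the nitrite. The linear, blank-corrected consumption rate in µM/s, divided by protein in mg/mL, gives nkat/mg.

The evidence against shaking is thin, its cause is unknown, and Brocadia may differ. I'll use Thursday's booking for parallel shaken replicates, with enzyme-free blanks for both conditions. Unless shaking clearly wins, the assay stays static.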